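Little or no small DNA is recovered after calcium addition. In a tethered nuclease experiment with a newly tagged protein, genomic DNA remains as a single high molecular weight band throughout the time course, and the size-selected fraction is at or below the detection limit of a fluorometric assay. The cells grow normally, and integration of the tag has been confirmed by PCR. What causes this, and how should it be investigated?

The likeliest causes are a fusion that lacks active MNase and a failure to permeabilize the cells. PCR confirms integration but not reading frame or expression, and normal growth is equally compatible with an untagged protein. The quickest test is to process a known working fusion or a free-MNase strain alongside, using the same buffers and sampling at 0, 1, 5 and 20 minutes.

If the control also fails, suspect the digitonin first, since it precipitates and varies between lots. Prepare a fresh stock, dissolve it fully and, for budding yeast, use about 0.1% for five minutes at 30°C, checking permeabilization by dye uptake. Then confirm that calcium reaches about 2 mM and comfortably exceeds any EGTA or EDTA present. Purified MNase should readily digest naked DNA in the same buffer with calcium added.

If the control cuts, examine the fusion. Sequence the junction and the entire tag for a frameshift, retained stop codon or nuclease mutation, and blot for a product roughly 20 kDa larger than the native protein. A sequence error calls for another transformant, so it saves time to test two or three from the outset. A clipped product calls for a different linker or terminus.

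If the fusion is intact, it may be cutting too little to see. A scarce protein with few sites can leave the genomic band apparently untouched and still give a good library. Test for calcium-dependent loss of a qPCR amplicon spanning an expected site, relative to an unbound region, or sequence a low-input pilot with a no-calcium control. Pool short digests for yield, since long ones add background. Check recovery with a small DNA ladder too, remembering that short fragments stay in the supernatant at the first bead step.

If even expected sites remain uncut, make sure the protein is nuclear and active under the growth conditions used, then check the linker. A short one can work for one protein and fail for another, probably because MNase cannot reach DNA. Lengthen it to about 33 residues, including a 3×FLAG spacer, or move MNase to the other end. Should that fail, use an epitope tag for ChIP or CUT&RUN.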